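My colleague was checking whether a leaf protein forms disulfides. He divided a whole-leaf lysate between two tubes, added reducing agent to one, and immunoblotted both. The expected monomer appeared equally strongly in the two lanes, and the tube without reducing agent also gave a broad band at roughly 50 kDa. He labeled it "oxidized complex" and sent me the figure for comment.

Rubisco's large subunit, abundant in leaves at about 50–55 kDa, can attract more nonspecific antibody signal when left unreduced. It is the first suspect here, especially as the monomer did not weaken. He should remove the label, overlay the signal on a total protein stain, and blot unreduced knockout extract. If the band persists, it is off-target. Lacking a knockout, he can try preimmune serum or Rubisco depletion. The effect is thinly documented, so his antibody needs its own test, which a clean reduced lane cannot supply.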